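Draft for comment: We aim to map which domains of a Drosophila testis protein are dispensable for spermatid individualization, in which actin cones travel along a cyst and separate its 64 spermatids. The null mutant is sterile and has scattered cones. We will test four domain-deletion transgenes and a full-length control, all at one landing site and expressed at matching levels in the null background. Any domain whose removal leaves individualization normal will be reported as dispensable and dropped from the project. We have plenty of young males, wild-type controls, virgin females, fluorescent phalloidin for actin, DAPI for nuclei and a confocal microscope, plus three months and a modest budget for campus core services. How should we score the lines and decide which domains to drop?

The natural approach is to stain with phalloidin and DAPI and call a line rescued if its cones travel together. Since a pass removes a domain from the project, what matters is whether a defective line could look just the same.

Insertion position and dosage are unlikely to mislead you, because the landing site and expression are matched, and the full-length control shows what rescue can achieve. The readout is more troubling. Scattered cones accompany failure in the null, but orderly cones need not mean success. Individualization ends with each spermatid wrapped in its own membrane and stripped of excess cytoplasm, and neither stain shows membranes. A deletion could preserve cone movement while losing the coupling to membrane remodelling. Separating functions in that way is just what domain deletions can do, although I cannot say that any of yours will.

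Would crosses to your virgin females close the gap? They would expose complete failure, but males make surplus sperm, so a line with many unseparated spermatids could still father plenty of offspring. Sterility would also be ambiguous, since it could arise later, in motility or fertilization. Normal cones and offspring together therefore still fall short of your claim that individualization is normal.

Transmission electron microscopy can distinguish these cases. In cross-sections of mature cysts, you can see whether each axoneme and its mitochondrial derivatives have their own membrane, or whether several share cytoplasm. Restricting this to the candidates for dropping should fit three months and a modest core budget.

I would score cones and fertility blind in all lines during the first month, then send every apparently rescued deletion for electron microscopy alongside the full-length control and the null. Count separately enclosed spermatids per cyst in several males per line, choosing comparably mature cysts so that those the cones have yet to reach are not scored as failures. I am confident that staining alone cannot support the decision. Drop a domain only when its deletion matches the full-length control in membrane separation as well.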